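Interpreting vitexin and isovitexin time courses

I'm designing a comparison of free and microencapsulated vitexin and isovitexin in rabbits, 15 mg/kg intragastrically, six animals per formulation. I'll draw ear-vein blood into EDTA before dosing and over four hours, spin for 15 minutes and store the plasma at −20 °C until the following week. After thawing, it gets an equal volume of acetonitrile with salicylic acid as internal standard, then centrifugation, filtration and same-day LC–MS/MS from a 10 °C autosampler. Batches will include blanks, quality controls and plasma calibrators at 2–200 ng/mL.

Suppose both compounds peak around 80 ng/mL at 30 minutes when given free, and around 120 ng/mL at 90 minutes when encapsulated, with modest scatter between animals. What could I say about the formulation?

Study samples spend a week frozen, whereas calibrators may be freshly prepared, so storage losses would not necessarily be corrected by calibration. However, vitexin and isovitexin are C-glycosides that resist hydrolysis, and a week at −20 °C in EDTA plasma followed by hours at 10 °C is mild treatment. Creating the peak difference would require a one-third loss confined to the free-compound group. Once absorbed, the molecules have left their capsules behind and occupy the same matrix, so any small loss should affect both groups alike. A shared proportional loss also cannot move a peak by an hour.

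Plant-based feed can contribute salicylate to rabbit plasma, adding to the internal standard. To explain the result, the total internal standard signal would have to be 50% higher in one group, which is unlikely with a common diet and would be obvious in the raw peak areas.

The four-hour cutoff does not cancel as neatly, because a later curve may leave more of its area unsampled. That limits statements about total exposure, but both peaks fall comfortably within the window.

The results would support saying that microencapsulation delays the peak by about an hour and raises peak plasma concentration about 1.5-fold for both compounds, consistent with delayed release and improved absorption. A figure for relative bioavailability should come from the areas under the curves, reported as zero-to-four-hour exposure unless the terminal decline is adequately captured.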